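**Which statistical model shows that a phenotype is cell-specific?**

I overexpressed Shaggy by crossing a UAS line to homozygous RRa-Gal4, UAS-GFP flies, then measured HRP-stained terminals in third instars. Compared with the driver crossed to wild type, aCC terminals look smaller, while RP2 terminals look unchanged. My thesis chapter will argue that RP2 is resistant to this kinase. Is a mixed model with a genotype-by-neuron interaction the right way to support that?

**Best answer:** No model can separate resistance from poor targeting in those animals. They have a single driver-GFP copy, which should be treated as aCC-only by third instar. Detectable RP2 labeling usually requires two.

This varies between labs, so inspect your GFP channel. Green terminals on muscle 1 but none on 2, 9 and 10 would fit.

Breed the UAS transgene into the driver background, then cross back to the driver stock to obtain driver homozygotes carrying it. Use two-copy controls and verify excess Shaggy in RP2. Only then fit your interaction.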